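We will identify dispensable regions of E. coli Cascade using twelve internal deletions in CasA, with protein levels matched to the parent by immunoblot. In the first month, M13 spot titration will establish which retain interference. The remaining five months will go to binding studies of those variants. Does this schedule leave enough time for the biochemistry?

Poor expression is the obvious worry with deletions, but matching protein levels deals with it. My concern is that an assay suited to the intact complex decides which damaged ones go forward. Under demanding conditions, modest capacities can give no signal. Hydrogenase complexes stained on gels under dilute hydrogen can be invisible yet appear under the pure gas, probably because some forms need more of it.

Your weak deletions could vanish likewise, so you would budget for too few variants and call helpful regions indispensable. Plaque assays can miss residual interference altogether, even though the parent acts far more strongly against phage than against plasmids. The evidence is narrow, but it supports giving the first month to transformation.

Induce before making cells competent, then electroporate about 10 ng each of target, escape-mutant and empty plasmids. Allow for three independent batches, with parent and no-spacer controls. Advance every variant with a reproducible, target-specific reduction beyond the no-spacer baseline, and size the biochemistry from that list.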